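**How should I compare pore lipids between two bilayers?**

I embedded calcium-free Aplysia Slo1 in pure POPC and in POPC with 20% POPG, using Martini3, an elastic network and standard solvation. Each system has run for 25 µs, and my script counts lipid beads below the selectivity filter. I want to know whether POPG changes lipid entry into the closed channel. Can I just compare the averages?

Those averages could credit POPG with an effect that exists only while the pore is wet. Elastic-network Martini3 models can retain water in cavities that dewet atomistically, so count your pore waters first.

Unless this state is known to stay hydrated, duplicate both systems, delete the cavity water and hold it out with a water-only spherical flat-bottomed restraint (negative radius in GROMACS). Weakly restrain the backbone in all four systems to preserve alignment.

Compare bilayers within each hydration condition. Drying may boost entry and erase the difference, although support comes from just one channel.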